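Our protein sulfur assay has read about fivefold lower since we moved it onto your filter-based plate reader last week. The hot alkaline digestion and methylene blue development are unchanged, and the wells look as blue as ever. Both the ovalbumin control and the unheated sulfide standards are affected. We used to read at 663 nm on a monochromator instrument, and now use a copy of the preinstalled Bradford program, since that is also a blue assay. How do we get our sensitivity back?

The copied Bradford program is almost certainly reading at 595 nm, well off methylene blue's peak near 665 nm. That would lower standards and samples together while leaving the wells just as blue.

1. Change the measurement filter to the closest available to 665 nm. Anything from 660 to 670 nm is ideal, and 650 nm works well. Confirm that the filter is physically in the position the software lists.
2. Turn off any inherited reference wavelength or Bradford curve, and look at raw absorbance. Acidic methylene blue also absorbs around 750 nm, so a reference there subtracts real signal.
3. Read one fresh standard plate with both the Bradford and corrected settings. A much steeper slope confirms the diagnosis.

If a gap remains and you previously used cuvettes or path length correction, that probably explains it. A 200 µL well has a path of only about 0.6 cm, and using 300 µL, if the wells allow, gives half again as much signal.

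If no suitable filter is fitted, order one and use the old instrument or a 620 to 630 nm filter meanwhile. Last week's results may still be usable if each plate had its own linear standard curve and the samples were well above the blank.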